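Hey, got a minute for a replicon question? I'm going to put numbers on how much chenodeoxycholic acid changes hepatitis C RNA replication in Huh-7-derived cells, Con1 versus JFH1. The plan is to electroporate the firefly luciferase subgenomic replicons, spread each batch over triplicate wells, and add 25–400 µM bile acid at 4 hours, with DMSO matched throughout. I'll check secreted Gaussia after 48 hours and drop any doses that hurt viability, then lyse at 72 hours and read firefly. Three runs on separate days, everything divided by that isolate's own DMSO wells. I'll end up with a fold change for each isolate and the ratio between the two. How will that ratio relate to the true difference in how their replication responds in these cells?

The thing I'd look at first is that electroporated RNA makes luciferase whether or not it replicates, and Con1 generally replicates much less vigorously than JFH1. If leftover input signal made up much of the Con1 reading, it would compress that isolate's fold change and give you a difference that came from the assay.

Your timing takes care of that. Input translation peaks in the first several hours, firefly protein has a half-life of a few hours in cells, and non-replicating RNA steadily decays. By 72 hours, that signal has typically fallen by orders of magnitude. With the usual cell-culture-adapted Con1 replicon in permissive cells, almost all the light you measure will come from replicated RNA.

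The other ways transfection or the reporter could mislead you largely cancel. Treated and DMSO wells come from the same electroporation, so delivery efficiency and RNA quality divide out within each isolate. Bile acid goes on at 4 hours, after the RNA is inside. Both replicons use the same enzyme in the same cells, so any general effect on luciferase activity or stability would multiply both fold changes alike and drop out of their ratio. You are also removing toxic doses, which is most relevant towards 400 µM.

So your ratio should be a good estimate of the true difference in replication response at 72 hours in these cells, within the scatter between runs. For example, if Con1 rises sixfold and JFH1 1.5-fold, you can report that Con1 responds about four times as strongly under these conditions. Calculate the ratio at each matched, non-toxic dose within each run, then take the geometric mean across the three days and show the spread.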